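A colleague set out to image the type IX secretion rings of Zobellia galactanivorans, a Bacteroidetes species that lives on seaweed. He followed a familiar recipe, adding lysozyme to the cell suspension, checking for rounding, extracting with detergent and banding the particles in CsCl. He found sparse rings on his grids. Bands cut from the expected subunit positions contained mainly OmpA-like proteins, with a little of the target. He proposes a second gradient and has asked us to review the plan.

Identifying the bands was wise, but a second gradient would probably bring the same proteins along. Rounding shows only that the wall has weakened. Pieces of peptidoglycan can apparently survive treatment of intact cells and bind OmpA-like proteins into assemblies large enough to accompany the rings. We recommend moving the lysozyme treatment to the first high-speed pellet, where the remaining wall is accessible.

He should extract washed cells for 45 minutes on ice, using 1% dodecyl maltoside (DDM) in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose and 5 mM MgCl₂, plus nuclease and protease inhibitors. A 25-minute spin at 10,000 × g and 4 °C clears the lysate. Spinning the supernatant for 40 minutes at about 140,000 × g and 12 °C then collects the particles.

Next comes the essential correction. He should disperse this pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA and protease inhibitors with 0.5 mg/mL lysozyme, and warm it to 37 °C for 15 minutes. Repeating the ultracentrifugation should now recover the rings while the untethered proteins stay in solution.

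For banding, he should resuspend in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA, add CsCl to 30% (w/v), and run a small swinging-bucket rotor at about 215,000 × g for 17 hours. Each fraction then needs dilution in buffer with 500 mM NaCl and 0.5% DDM, pelleting and resuspension to remove the CsCl.

He should repeat his gels, staining and mass spectrometry, ideally including a subunit deletion mutant. Because the effect of timing has not been isolated from other protocol differences, he should also carry part of the same culture through his original order. If the rings tolerate heat poorly, a longer, cooler digestion is worth trying.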